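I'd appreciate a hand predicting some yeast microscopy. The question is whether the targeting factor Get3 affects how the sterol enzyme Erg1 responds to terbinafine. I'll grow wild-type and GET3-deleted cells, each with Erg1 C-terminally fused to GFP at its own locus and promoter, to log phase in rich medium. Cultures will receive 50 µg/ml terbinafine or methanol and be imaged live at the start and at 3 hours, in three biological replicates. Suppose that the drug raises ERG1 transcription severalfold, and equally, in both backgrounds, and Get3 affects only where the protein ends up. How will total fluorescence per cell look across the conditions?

Let's follow the signal from gene to image. The fusion uses the native promoter, so severalfold more transcription should give us more Erg1-GFP. Three hours is ample for synthesis and GFP maturation, although the protein increase need not match the RNA increase.

We should ask whether GFP changes Erg1's stability. It could shift the half-life, and with it the baseline and fold change. However, we have the same fusion in every condition, and to erase severalfold induction it would need a comparably large, drug-specific increase in degradation. We have no reason to expect that. Terbinafine lowers lanosterol, which normally promotes Erg1 turnover, so any stability effect should favour accumulation.

Next, could relocation change our total? Moving the same molecules from the ER into puncta or cytosol changes local brightness, but leaves the sum about the same if we integrate over the whole cell, subtract background and avoid saturation.

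So we expect similar fluorescence in both strains at the start, little change with methanol, and a clear, roughly equal rise in both after 3 hours of terbinafine, plausibly twofold to severalfold. Any Get3 effect will appear in the distribution of the signal within cells.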